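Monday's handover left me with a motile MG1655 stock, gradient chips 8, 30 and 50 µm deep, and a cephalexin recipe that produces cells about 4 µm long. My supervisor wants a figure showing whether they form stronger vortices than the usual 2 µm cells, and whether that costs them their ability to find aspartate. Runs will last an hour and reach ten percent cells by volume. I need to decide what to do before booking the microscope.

An hour at ten percent gives cells plenty of chances to stick together. MG1655 has flu, and cephalexin can markedly strengthen autoaggregation by its product, Antigen 43. I could end up labeling an adhesion effect as a length effect, even with perfect single-cell tracks and neatly normalized curves.

This week therefore goes to the strain. I'll leave short and long cells at that density for the whole hour and image them. Should Antigen 43 clumps appear, every panel gets made with Δflu, including the short controls. Before trusting that mutant, I want its drug-free vortices and aspartate response to resemble the parent's. I also want its 4 µm cells swimming normally and still unclumped at sixty minutes. I can skip the deletion only if our stock stays dispersed at both lengths.

The booking then needs to cover all three chips, with volume fractions stepping from 0.0005 to 0.1. Aspartate will pile cells up, so the density I loaded won't do, and I'll measure it at the imaging spot. A dye run will confirm each gradient.

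Panel A will show E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), built from the velocity transform ṽ and frame area A. I'll report vortex size as π/q*, taking q* from the dense peak, and collective strength as E(q*) with the dilute baseline subtracted.

Panel B will show drift/(motile fraction × v₀²). Each density gets its own speed v₀, from differential dynamic microscopy restricted to the low-q plateau for elongated cells. Each length gets scaled to its own dilute coefficient, because long cells start with a chemotactic advantage.

Panel C will plot that ratio against collective strength. Collapse would implicate flow.

I should warn my supervisor that long cells may give weaker vortices and keep more chemotaxis in the deeper chips, with a tie at 8 µm. Support is thin, so our own curves will decide.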